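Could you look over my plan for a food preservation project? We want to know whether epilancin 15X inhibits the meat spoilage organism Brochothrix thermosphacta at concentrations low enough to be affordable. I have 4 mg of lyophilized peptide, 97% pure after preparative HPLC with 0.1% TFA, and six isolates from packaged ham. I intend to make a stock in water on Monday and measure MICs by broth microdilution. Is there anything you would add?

Add a salt exchange first, or you could reject a useful preservative. Your powder still contains trifluoroacetate, which can depress this peptide's apparent potency without being concentrated enough to act on bacteria. Adjusting for its weight will not solve that.

Take the powder up in 2 mM HCl, snap-freeze it, and freeze-dry overnight to drive off TFA. Complete at least three cycles before dissolving it in sterile water, then determine how much peptide remains. The gain against your isolates is unknown, so run a little original material alongside at equal molar doses.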